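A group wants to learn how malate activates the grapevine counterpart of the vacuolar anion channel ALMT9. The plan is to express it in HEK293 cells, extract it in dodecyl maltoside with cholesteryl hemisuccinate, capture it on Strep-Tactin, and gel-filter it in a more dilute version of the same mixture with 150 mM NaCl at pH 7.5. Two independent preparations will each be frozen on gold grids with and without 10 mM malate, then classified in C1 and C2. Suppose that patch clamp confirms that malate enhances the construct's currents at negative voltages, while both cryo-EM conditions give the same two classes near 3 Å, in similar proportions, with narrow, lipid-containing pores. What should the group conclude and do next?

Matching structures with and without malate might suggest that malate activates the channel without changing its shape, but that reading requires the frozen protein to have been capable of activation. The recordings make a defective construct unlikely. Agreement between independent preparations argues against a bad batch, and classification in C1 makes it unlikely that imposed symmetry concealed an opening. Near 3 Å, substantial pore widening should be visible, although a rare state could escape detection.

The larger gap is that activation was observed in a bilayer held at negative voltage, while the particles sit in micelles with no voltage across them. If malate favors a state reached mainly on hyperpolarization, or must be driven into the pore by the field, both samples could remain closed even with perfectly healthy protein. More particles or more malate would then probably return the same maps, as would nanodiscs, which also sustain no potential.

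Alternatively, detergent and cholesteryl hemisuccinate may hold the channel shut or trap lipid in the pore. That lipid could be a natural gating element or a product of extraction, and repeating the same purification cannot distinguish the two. Before taking on voltage, it is worth asking whether anything present in both samples resembles the ligand. Cholesteryl hemisuccinate carries a succinate group, chemically close to malate, on a sterol that could lodge in openings facing the membrane. It might therefore occupy the positively charged residues that bind malate while helping to plug the pore. Using 10 mM malate does not exclude this, because the sterol is concentrated in the micelle around the protein. Competition is only a hypothesis, but it would explain the matching maps and is much easier to test than imaging under voltage.

The group should report only that no malate-dependent change was detected in the presence of cholesteryl hemisuccinate. It should inspect the existing maps for sterol head groups near likely malate-binding residues, then purify the channel without the additive from extraction onward and compare pore classes with and without malate. Unplugged classes enriched by malate would implicate the additive, while another unchanged pair would justify moving to bilayers and voltage.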